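When you test whether regulatory T cells (Tregs) suppress transferred, dye-labelled T cells in vivo, one harvest of the draining node can make suppression look like enhancement. In mouse coronavirus encephalitis, when CD4 responders and Tregs specific for the same epitope are transferred a day before infection, the Tregs raise node responder counts on day 3 after infection, lower them on day 4 and raise them on day 5. In the node, they increase dye dilution on day 3, then inhibit division on days 4 and 5. Spleen and brain counts are lower throughout.

A likely explanation is that Tregs hold divided responders in the node, although they might also briefly increase recruitment or division there. Sampling several sites and days helps in either case.

In this model, expect the reversal and plan a time course. One workable design is to harvest groups with and without Tregs on days 3, 4 and 5. Take absolute responder counts from the draining node, spleen and target tissue, excluding transferred Tregs, and read dye profiles in the node and spleen. Few responders reach the brain before day 5. Dye cannot resolve more than about nine divisions, and an expansion index should be omitted when undivided or divided cells are scarce.

Fewer, less-divided responders in both node and spleen support suppression on that day. An excess in the node with a deficit elsewhere suggests retention. If you need to separate division from exit, the first thing to try is comparing groups with and without Tregs under the egress blocker FTY720.

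One node harvest is still enough to learn whether responders have begun dividing, or how many are there that day. In this model it also gives the same answer as a time course of counts for polyclonal Tregs, which leave responder numbers unchanged at two Tregs per responder.

The reversal is not established in other infections, immunization, autoimmunity or tumours. In those settings, add the spleen to your planned harvest. If the two sites disagree or show no decrease, add the next two days before concluding that Tregs enhance the response or fail to suppress it.

Judge suppression by antigen-specific Tregs from absolute counts and dye profiles on consecutive days, reading the draining node, spleen and target tissue together.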